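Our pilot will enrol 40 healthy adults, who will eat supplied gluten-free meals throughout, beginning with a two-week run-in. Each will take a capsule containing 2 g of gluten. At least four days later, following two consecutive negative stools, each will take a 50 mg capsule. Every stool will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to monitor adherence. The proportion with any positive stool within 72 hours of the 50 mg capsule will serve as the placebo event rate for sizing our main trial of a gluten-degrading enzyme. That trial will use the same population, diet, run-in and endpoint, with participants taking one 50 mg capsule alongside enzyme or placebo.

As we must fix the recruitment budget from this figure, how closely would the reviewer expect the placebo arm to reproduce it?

The pilot and main trial share their population, diet, run-in and endpoint, but differ in what precedes the 50 mg capsule. Every pilot participant will have taken forty times that dose as little as four days earlier. The placebo arm will have had two uninterrupted gluten-free weeks.

Two negative stools show that those specimens fell below the assay threshold, which does not establish that the bowel is clear. The measured peptides resist digestion, and colonic contents mix and empty unevenly, so material held in the proximal colon can appear after a negative sample. Just 2.5% of the first dose equals the whole second dose. Even a residue too small to register alone could add to the new peptides and lift a stool over the threshold. This matters because 50 mg is likely to give signals near that threshold, and a single positive stool counts as an event.

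Homogenisation and duplicate testing address variation within a specimen, but cannot identify which capsule supplied its peptides. Urine reflects a small absorbed fraction that clears sooner, so it cannot exclude a colonic residue. Dietary lapses are less concerning, since they are monitored and the supplied diet is common to both studies. The large dose could conceivably encourage bacterial breakdown of the later one, lowering detection, but 2 g is small beside an ordinary day's intake and I expect little such adaptation.

On balance, I expect the placebo rate to be lower than the pilot figure, with moderate confidence in the direction and little in the size. An inflated figure would leave the trial underpowered for a given proportional reduction. Separately, forty participants give a 95% margin of about fifteen percentage points either way for a rate near one half, so close agreement would not be assured even without carryover.

I recommend reversing the order. Give the 50 mg capsule directly after the run-in, complete the 72-hour collection, and only then give 2 g as the positive control. This reproduces the placebo arm's history at essentially no extra cost. Fix the recruitment budget using a rate towards the lower end of the resulting confidence interval.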